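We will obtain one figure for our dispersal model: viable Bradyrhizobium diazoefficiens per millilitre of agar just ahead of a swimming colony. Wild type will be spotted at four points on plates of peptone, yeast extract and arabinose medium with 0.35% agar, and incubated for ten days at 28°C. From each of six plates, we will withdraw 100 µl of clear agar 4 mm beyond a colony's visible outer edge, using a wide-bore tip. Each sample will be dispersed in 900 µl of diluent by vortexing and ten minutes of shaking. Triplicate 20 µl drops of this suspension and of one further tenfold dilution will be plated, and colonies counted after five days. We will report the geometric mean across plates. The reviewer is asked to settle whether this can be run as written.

The sample is agar as well as bacteria, so I first wonder whether the gel will hold cells together and make several count as one. At 0.35%, diluted tenfold, vortexed and shaken, it should break up well enough for a figure in colony-forming units. The arabinose does more than feed the cells, since it promotes lateral flagella, but that is part of swimming on this medium. Four colonies will compete for nutrients, though sampling beyond an outer edge avoids the depleted gaps between them. Five days is normally adequate for small colonies of this slow grower.

The nutrients also act as attractants. As the colony consumes them, it creates a gradient that can gather swimmers into a sharp front, leaving very few cells 4 mm ahead. Yet the same nutrients would let any early escapees multiply, and agar can look clear at a typical million cells per millilitre. So clarity tells me little about the density, and I need to see what range the plating covers.

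Each drop of the first suspension represents 2 µl of agar, so one colony across three drops means about 170 per millilitre. Each drop of the second represents 0.2 µl, so, taking a typical limit of 30 countable colonies, the ceiling is 150,000 per millilitre. The true value may fall between these, but nothing stated puts it there. Crowded drops would give only a lower bound, and a single zero would wreck the geometric mean, after fifteen days of waiting.

I am confident the sampling is sound, but unsure the counts will be in range, so I would run it with wider plating from the same tubes. Add two further tenfold dilutions, and spread the remaining first suspension over a few plates, which lowers the detection limit to roughly 15 per millilitre.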